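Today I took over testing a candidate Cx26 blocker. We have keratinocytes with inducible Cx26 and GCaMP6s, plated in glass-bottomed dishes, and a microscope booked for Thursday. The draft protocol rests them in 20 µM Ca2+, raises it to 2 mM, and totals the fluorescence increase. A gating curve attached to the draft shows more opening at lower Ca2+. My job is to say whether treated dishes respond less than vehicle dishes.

The gating curve cannot choose this buffer for me, because I will be measuring the whole cell's response. Most of the area comes from a broad wave peaking at 2–3 minutes, well after the brief influx spike. Starting at 20 µM can erase that wave and leave little for a blocker to reduce. I will start at 60 µM.

Drained stores might explain the loss, but that is untested, and the threshold may differ in our line. I will pilot 20, 60 and 100 µM with and without 100 µM flufenamic acid, keeping whichever preserves both phases and best separates blocked from unblocked dishes.

After 24 hours of induction, each confluent dish gets 15 minutes in starting buffer at room temperature. I will image a 20-second baseline at one frame per second, record ten minutes at 2 mM, then add 0.4 µM ionomycin, which should give the highest peak. I will divide mean F − F0 by its ionomycin peak and integrate from add-back until just before ionomycin. Uninduced dishes provide background. If vehicle dishes lack the wave, I check both Ca2+ concentrations first.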